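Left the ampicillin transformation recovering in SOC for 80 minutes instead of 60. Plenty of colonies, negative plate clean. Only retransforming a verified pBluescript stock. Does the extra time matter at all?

No, the extra 20 minutes doesn't matter. At most, the cells divided about once more, giving you extra colonies, some of them siblings. That only matters when measuring transformation efficiency or making a library. Pick a well-isolated colony, avoiding any tiny satellites, grow it overnight in LB with 100 µg/ml ampicillin and miniprep as usual.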